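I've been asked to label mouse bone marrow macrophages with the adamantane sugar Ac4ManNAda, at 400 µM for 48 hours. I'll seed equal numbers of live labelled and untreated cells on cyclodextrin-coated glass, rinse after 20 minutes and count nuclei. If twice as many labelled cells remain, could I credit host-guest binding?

Cell loss during labelling is the obvious worry, but seeding equal live numbers covers that. What bothers me is that one group spends two days with a foreign compound. Living cells can respond to a label while looking perfectly well. Fluorescent beacons for counting an RNA can increase that very RNA, probably by stabilising it.

If my label makes macrophages stickier in general, they'll hold on to any surface, and I'll overstate the binding. In the RAW 264.7 line, this treatment alone raises adhesion and CD11b, and takes CD86 and F-actin to roughly lipopolysaccharide (LPS) levels, probably through adamantane. For marrow cells that's only a suspicion, but it leaves a doubling ambiguous.

I'll measure those markers without cyclodextrin after vehicle, full reagent, free adamantane as amantadine (up to 800 µM), the bare sugar ManNAc (fivefold higher) and LPS. Then I'll estimate binding within one labelled batch, as retention on coated minus uncoated glass.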